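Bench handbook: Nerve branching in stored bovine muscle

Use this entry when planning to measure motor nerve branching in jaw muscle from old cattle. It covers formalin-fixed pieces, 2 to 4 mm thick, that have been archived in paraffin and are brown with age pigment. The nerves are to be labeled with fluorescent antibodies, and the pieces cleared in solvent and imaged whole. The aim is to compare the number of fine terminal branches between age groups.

1. Dewax, preclear, rehydrate, bleach and wash the pieces, so that they are ready for aqueous treatment.
2. Quench pigment now, before labeling. In thick archival human tissue prepared for solvent clearing, the slide habit of adding copper sulfate after antibodies suppresses their signal. Adding it first largely removes background and preserves signal. Assume that cattle tissue behaves likewise.
3. Use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark at room temperature and 50 rpm. One treatment suffices because the benefit survives staining and clearing.
4. Give two one-hour PBS washes and one overnight, to remove free copper before the label arrives.
5. Retrieve antigen as needed, permeabilize, block, label, wash and clear.
6. Before the first full batch, run spare pieces with copper early, late and omitted, because experience differs between labs. Compare surface and center at fixed settings. Expect early copper to show fine branches best, and when it does, adopt steps 1 to 5 for every age group.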